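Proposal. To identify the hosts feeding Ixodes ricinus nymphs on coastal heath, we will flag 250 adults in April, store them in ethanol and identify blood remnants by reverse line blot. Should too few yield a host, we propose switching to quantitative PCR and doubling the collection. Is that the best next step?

Review. Either assay dates a meal from material that may outlast it, and lingering signals get credited to the wrong source. In mice, lymph node cells retain fluorescent protein from tumours, making nodes without metastases look invaded. Here, leftovers from larval feeding would exaggerate how many nymphs the larval hosts feed, however many adults you collect.

Larval host DNA can persist through both molts, sometimes as the only detection. Reports from other laboratories are mixed, so check it in ticks reared on different blood at each stage. Meanwhile, label adult detections "larval or nymphal meal, stage unresolved", and retain two-host results if controls are clean and cross-hybridization is excluded. Spend the extra effort collecting feeding nymphs from animals, whose identity is then certain.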